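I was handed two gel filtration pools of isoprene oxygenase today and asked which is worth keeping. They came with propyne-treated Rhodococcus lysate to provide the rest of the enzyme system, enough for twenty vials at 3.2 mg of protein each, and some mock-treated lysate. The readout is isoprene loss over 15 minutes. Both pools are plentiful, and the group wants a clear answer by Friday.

My instinct is to load heavily, but that could make me discard an active pool. Surplus oxygenase can depress the total rate, probably by soaking up the lysate's scarce partner proteins. I'll start at 0.1 mg per mg of lysate protein, since 0.25 can already fail. That guide is rough, so I'll test each pool at 0.08, 0.16, 0.32 and 0.64 mg. I'll also check whether the top dose slows mock-treated lysate. After subtracting the inhibited lysate's rate, I'll compare activity per milligram only where rate rises proportionally with dose.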